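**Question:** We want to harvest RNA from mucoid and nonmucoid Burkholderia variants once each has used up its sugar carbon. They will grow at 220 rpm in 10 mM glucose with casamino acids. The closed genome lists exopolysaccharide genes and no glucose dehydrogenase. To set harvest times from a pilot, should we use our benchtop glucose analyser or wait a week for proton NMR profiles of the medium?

**Best answer:** Consider what else could move the reading that you are calling sugar use. A signal that responds to two processes makes either look bigger than it is, and a control lacking both gives no warning. People imaging membrane voltage run into this when sensor inside cells, probably in acidic compartments, adds fluorescence that they ascribe to the surface. Sensor-free cells cannot correct it.

Your analyser's reading falls both when cells consume glucose and when they oxidise it to gluconate outside. It can approach zero with most of the carbon still available. You would harvest early, and might interpret differences in gluconate feeding as differences in the response to exhaustion.

Wait for the NMR. However complete the genome, having no annotated glucose dehydrogenase does not stop these bacteria accumulating gluconate, at anywhere from about a third to nine-tenths of the glucose supplied, depending on variant. Using it up can take until 30–60 hours, so run the pilot at least that long. Quantify glucose, gluconate and any 2-ketogluconate against an internal standard, and schedule each harvest for when their sum approaches zero.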